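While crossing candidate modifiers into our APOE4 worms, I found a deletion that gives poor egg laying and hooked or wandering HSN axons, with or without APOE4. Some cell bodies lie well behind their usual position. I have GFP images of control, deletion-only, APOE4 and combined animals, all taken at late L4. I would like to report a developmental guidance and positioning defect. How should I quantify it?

Your developmental reading is appropriate. Calling bent HSN axons guidance errors is misleading when they grow out normally and become misshapen during adulthood, as happens with APOE4 by about day 3. Your images were taken at late L4, so adult aging cannot have produced these shapes. The misplaced somas agree, since HSNs migrate during embryogenesis. Proceed with ordinary developmental scoring.

First, confirm from vulval morphology that the strains are at the same stage. A slow-growing mutant could otherwise appear defective simply because its axons are younger.

Second, code the files to hide genotype, and choose one HSN per animal by a fixed rule, such as the side nearer the objective. This keeps observations independent.

Third, define normal from controls. The axon may head directly toward the ventral nerve cord or run anteriorly before turning ventrally, and it then follows the cord toward the head. Record departures such as posterior growth, wandering, hooks or failure to reach the cord.

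Fourth, measure each soma's distance from the vulva and from the nerve cord. Report position separately from trajectory, and note whether correctly placed cells also misroute their axons, because an abnormal starting point can itself change the route.

Fifth, divide misrouted axons by scored axons for each genotype. Compare deletion-only with control, and the combined strain with APOE4, using a chi-squared test or Fisher's exact test if expected counts are small. You need no FUdR for these images, because L4 animals contain no hatched larvae to distort the neuron.

Finally, confirm that the deletion is responsible with a second allele or a rescuing transgene, and quantify egg laying in adult siblings. You can then report a developmental guidance and positioning defect that occurs without APOE4 and accompanies poor egg laying.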